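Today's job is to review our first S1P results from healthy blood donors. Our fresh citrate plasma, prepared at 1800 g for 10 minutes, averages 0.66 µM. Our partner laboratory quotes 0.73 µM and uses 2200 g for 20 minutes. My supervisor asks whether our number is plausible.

I'd have expected our lighter spin to read higher through leftover platelets. Yet it can remove most of them, while their longer, harder one can add a little S1P, perhaps from compressed red cells. Lower is therefore plausible, but only once counts show both plasmas are platelet-poor, since removal varies inexplicably between labs. I'll request those first. Evidence for the rise is mixed, so I'll also run fresh split samples, calculate exp(mean(ln(ours/theirs))) with a confidence interval, and compare our mean with 0.73 times that factor.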